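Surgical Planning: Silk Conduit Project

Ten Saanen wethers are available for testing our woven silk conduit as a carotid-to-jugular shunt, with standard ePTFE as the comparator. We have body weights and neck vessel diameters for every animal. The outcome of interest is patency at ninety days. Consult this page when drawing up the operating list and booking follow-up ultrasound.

1. List each wether for one shunt and spare his other jugular. Pairing saves animals, but silk and ePTFE may both narrow their outflows within about a month, causing potentially fatal brain edema.
2. Randomize material and side to avoid allocation bias.
3. Book weekly imaging of both veins, because an open shunt does not prove the head is draining.
4. Report narrowing on both sides to the veterinarian promptly, since the brain is at stake.
5. Review our earliest animals' scans to check this risk, as outside evidence is limited and inconsistent.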